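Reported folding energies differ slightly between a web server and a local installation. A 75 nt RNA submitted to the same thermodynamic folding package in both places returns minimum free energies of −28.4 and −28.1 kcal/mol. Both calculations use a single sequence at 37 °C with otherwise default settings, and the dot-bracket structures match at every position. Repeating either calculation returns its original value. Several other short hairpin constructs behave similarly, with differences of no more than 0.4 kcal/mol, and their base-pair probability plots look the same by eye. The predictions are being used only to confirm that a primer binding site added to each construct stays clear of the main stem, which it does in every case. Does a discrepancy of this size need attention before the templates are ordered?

No, you can order the templates. A difference of 0.3–0.4 kcal/mol is within the uncertainty of the energy model, and both calculations agree that the primer binding site stays clear of the main stem.

The likely cause is a difference in package version, energy parameters or a default such as dangling-end treatment. Record the version and settings, and use one installation for any energies you report.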